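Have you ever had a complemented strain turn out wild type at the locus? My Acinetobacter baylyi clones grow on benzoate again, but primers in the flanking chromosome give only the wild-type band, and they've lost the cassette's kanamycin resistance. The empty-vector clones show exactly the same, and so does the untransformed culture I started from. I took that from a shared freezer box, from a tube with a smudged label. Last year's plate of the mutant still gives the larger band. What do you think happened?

The smudged tube almost certainly held wild type, or another strain with an intact locus. Your untransformed culture already has the wild-type band and lacks kanamycin resistance, so the problem predates the transformation. The clones grow on benzoate because they never had the mutation, and your complementing plasmid has yet to be tested.

A less likely possibility is a mixed stock in which wild type took over. To tell, streak the tube heavily on kanamycin and check any colonies by PCR. No growth points to the wrong strain, while colonies with the larger band mean a mixture. A. baylyi can repair a mutation by recombining with a plasmid copy, but that cannot explain the empty-vector or untransformed results.

I would restart from last year's plate:

- Streak it now on LB with kanamycin, typically 10 to 25 µg/mL. PCR works on dead cells, so the band does not guarantee viability. If nothing grows, scrape plenty of material into plain broth and select after recovery.
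- Check two or three single colonies for the larger band alone, kanamycin resistance, and growth on succinate but not benzoate, with known wild type alongside.
- Freeze a verified clone in duplicate with solvent-resistant labels, and warn whoever shares the box.
- Introduce both plasmids again, selecting for the plasmid and kanamycin on succinate or LB. Avoid benzoate at this stage, because it selects for chromosomal repair.
- Test three clones of each on benzoate and repeat the flanking PCR. True complementation gives growth with the larger band retained, while the empty-vector clones fail to grow.

If the plate is dead, it can still give you the mutant back. Amplify the cassette with about 1 kb of flanking DNA on each side, add the product to growing, verified wild type, and select on kanamycin. Natural transformation makes that only a few days' work.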